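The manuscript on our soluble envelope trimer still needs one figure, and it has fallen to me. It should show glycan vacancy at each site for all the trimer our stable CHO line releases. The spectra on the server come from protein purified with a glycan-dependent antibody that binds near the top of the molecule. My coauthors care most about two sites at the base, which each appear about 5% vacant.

I must measure trimer purified by tag capture and size exclusion. Our antibody chooses a subset of molecules, so even at the base it could hide 20 or more percentage points of vacancy. I'll split at least two independent harvests of tagged protein between that route and the antibody, analyze them alike, and calculate each site's vacancy as unglycosylated signal over total signal. The evidence is slim, so I'll check whether our routes differ beyond harvest variation. The figure will show the tag-route values, labeled as such.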